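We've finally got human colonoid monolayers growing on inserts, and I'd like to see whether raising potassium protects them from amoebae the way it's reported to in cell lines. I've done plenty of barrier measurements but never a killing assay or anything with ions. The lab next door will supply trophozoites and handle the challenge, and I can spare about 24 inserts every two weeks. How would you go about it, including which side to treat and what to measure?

I'd add amoebae apically and raise potassium on both sides, since many potassium channels are basolateral. Compare normal medium, added KCl and equimolar NaCl, each with and without amoebae, in triplicate. That leaves six inserts for detergent maxima, two per medium.

Spend the first batch checking salt tolerance and finding conditions giving 30 to 50% killing, starting around one amoeba per five cells for one to three hours. Next, titrate both salts from about 3 to 50 mM added, since high NaCl can itself protect cell lines and hide potassium selectivity, and colonoids may differ. Then run three independent batches where the curves separate most, adding salts just before the amoebae. Confirm with potassium sulfate at half the molarity.

Measure apical LDH release in serum-free medium and confirm with propidium iodide imaging, prelabelling amoebae to exclude them. Keep TEER secondary, with medium-matched blanks, because salt changes conductivity. Include amoebae alone in each medium to check viability, since harming them would mimic protection.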